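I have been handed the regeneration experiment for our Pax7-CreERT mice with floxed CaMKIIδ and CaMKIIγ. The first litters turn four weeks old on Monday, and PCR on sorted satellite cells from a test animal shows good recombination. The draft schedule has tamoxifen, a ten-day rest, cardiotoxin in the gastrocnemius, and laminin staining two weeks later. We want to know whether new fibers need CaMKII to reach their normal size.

What will actually be in those cells on the day of injury? The PCR only tells me about DNA. CaMKII protein can remain in quiescent satellite cells for at least three months after tamoxifen, and the existing fibers still have intact genes. Repair would start with the kinase present, pushing me toward a false negative. A longer rest won't reliably help. I need a preliminary round of repair to dilute the protein through division and rebuild the fibers with knockout nuclei.

Here is my revised schedule for every genotype, including Cre-only controls.

1. I will give tamoxifen for six consecutive days, then weekly until week 8.
2. At week 8, I will inject cardiotoxin and leave the muscle to regenerate for eight weeks.
3. At week 16, I will isolate myoblasts from the injured muscles of a separate cohort and blot for CaMKII against controls. A lingering band means stopping to look for unrecombined cells or fibroblasts.
4. That cohort will also supply fiber sizes and Pax7-positive counts, so I can spot deficits left by the first repair.
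5. Once the protein is gone, I will reinjure the same muscle in the remaining mice.
6. Fourteen days later, I will measure fiber cross-sectional area over whole sections. This is my primary outcome.

I should also differentiate some myoblasts and count nuclei per myotube, since a fusion index could hide a shortage of large myotubes.

Fibers may be only 10 to 15 percent smaller, so I will start with six to eight mice per group, plus the week 16 cohort. Both fibers and stem cells will carry the deletion by then, so I cannot call a difference a self-renewal defect.

The evidence for persistence is preliminary, and this timing is not proven better than a shorter one. Blotting freshly sorted satellite cells after tamoxifen will show me how much protein lingers in our line.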